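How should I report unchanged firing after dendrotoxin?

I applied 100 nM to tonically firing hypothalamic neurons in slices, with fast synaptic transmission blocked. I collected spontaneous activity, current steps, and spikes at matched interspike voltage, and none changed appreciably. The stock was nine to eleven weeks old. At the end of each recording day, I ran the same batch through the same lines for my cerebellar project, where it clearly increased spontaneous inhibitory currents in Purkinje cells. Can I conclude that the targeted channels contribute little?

Your Purkinje recordings show that active toxin was reaching the chamber on every recording day. A null result becomes suspect when dendrotoxin has spent more than about four weeks in solution, even frozen, and nobody has shown that it still works. Here, a known responder reacted to the same batch through the same lines throughout the project. That outweighs the age guideline, which is only a thinly supported precaution. You can analyze these data as usual, without replacing the stock or repeating the series.

1. Calculate each neuron's change in spontaneous rate from periods without injected current. Your synaptic blockers already limit indirect effects from altered transmitter release.
2. From the segments at matched interspike voltage, average at least 50 peak-aligned spikes for each condition. Read both thresholds at one criterion, such as 10 V/s. These segments are the right ones because depolarization can otherwise obscure a threshold decrease by inactivating sodium channels.
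3. Compare maximum sustained firing during the steps, using the last 200 ms of each one-second pulse. This measure can change in a different direction from spontaneous rate.
4. Display the paired values for every neuron, including spike width and interspike voltage, so that opposite responses cannot disappear into an average.
5. Calculate a 95 percent confidence interval for each mean paired difference. For independent cells, use the mean plus or minus t times the standard deviation of the differences divided by the square root of n, with n minus one degrees of freedom.

For scale, block in cerebellar nuclear neurons lowers threshold by roughly 1.5 to 4 mV and speeds firing by roughly 15 to 20 percent. If your intervals exclude changes that would matter in your cells, conclude that dendrotoxin-sensitive channels contribute little to somatic firing under these conditions. Include the Purkinje responses and stock ages in the report.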